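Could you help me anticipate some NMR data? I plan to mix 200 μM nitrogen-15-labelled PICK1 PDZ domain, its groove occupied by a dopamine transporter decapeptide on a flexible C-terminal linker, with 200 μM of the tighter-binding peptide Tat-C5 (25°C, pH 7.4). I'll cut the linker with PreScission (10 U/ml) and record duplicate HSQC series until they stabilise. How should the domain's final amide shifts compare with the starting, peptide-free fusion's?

An amide's chemical shift reports its local environment, so in a folded PDZ domain the peaks that respond to a ligand lie mainly in the carboxylate-binding loop, the βB strand and the αB helix. Your starting fusion already has an occupied groove, because tethering holds the decapeptide at a high effective concentration. Cleavage removes that advantage and lets Tat-C5 compete. You are therefore comparing two bound states.

Could the cut itself change the domain enough to confuse that comparison? The linker would have to pack against the domain or help hold its fold together. PDZ domains fold independently, and this linker is flexible and outside the core, so cutting it should mainly affect the new chain ends and a few neighbouring residues. The groove also stays largely filled throughout, since peptide concentrations are well above the low micromolar affinities expected here.

The final spectrum should therefore show the same well-dispersed fold, with most domain peaks at or very near their starting positions and a limited set shifted in and around the groove. Assuming your Tat-C5 carries the usual five C-terminal transporter residues, HWLKV, both ligands make the same core contacts. The changes should then be modest, and most evident where the upstream Tat residues replace the transporter sequence.

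Replacement need not be complete, because cleavage releases 200 μM of competing decapeptide. As a rough guide, a tenfold affinity advantage gives Tat-C5 about three quarters of the sites, and a hundredfold advantage gives about nine tenths. Affected peaks will sit at weighted average positions if exchange is fast, or broaden or split if it is slower. The released decapeptide is also labelled, so expect some sharp new peaks from it and the linker. The shifts around the groove can reasonably be read as Tat-C5 taking its place.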